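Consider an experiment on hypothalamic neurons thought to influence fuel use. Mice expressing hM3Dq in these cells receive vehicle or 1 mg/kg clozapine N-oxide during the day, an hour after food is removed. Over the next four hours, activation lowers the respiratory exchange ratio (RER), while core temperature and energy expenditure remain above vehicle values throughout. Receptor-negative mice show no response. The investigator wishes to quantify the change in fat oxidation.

A falling RER needs special care when strong chemogenetic activation sends mice towards torpor. Such animals cool and spend less energy, so fat can provide a greater fraction of their fuel without being burned any faster. In the present case, temperature and expenditure both rise. There is no torpor-like suppression to separate out, and the ordinary calculation applies at the dose already used.

Express gas exchange in ml/h and calculate fat oxidation in mg/h as 1.67 × (VO2 − VCO2). Multiply each value by its recording interval in hours, then sum over the four hours to obtain one total per mouse and treatment. Compare the drug-minus-vehicle difference with that in receptor-negative animals, using the mouse as the experimental unit. Food was unavailable under both treatments, so unequal eating during the recording cannot explain the difference.

The result can be reported as the additional milligrams of fat oxidised, with a confidence interval. State the dose and housing temperature, and present the accompanying increases in expenditure and body temperature.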